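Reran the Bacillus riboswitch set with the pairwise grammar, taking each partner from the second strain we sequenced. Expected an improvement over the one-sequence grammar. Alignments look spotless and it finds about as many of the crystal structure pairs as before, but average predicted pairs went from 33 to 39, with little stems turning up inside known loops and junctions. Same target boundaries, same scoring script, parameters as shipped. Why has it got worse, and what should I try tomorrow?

Most likely your partners are too similar. Two strains usually give almost identical sequences, hence the spotless alignments. Parameters trained on diverged pairs can reward conserved, pairable bases as stems, and there are no substitutions to veto the false ones.

Tomorrow, check percent identities, then fold a few targets against exact copies of themselves. If the same little stems appear, the second strain is adding nothing. Replace it with homologues from other species at roughly 60 to 80% identity, taken from Rfam and trimmed to matching boundaries. Try three or so partners per target and keep the recurring pairs.

Where only close partners exist, use the one-sequence grammar. If diverged partners still overpredict, filter by posterior pair probability if available, or retrain on riboswitch families outside your test set.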